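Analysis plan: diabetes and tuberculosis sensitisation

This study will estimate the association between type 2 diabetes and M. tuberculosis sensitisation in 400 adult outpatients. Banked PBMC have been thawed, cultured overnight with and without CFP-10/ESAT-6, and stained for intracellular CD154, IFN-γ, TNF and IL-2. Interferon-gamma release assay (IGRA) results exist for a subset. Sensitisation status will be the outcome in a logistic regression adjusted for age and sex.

Classifying participants by background-subtracted CD154 is straightforward, but residual noise and non-specific activation can make many unsensitised people positive, distorting the odds ratio. We will instead define the outcome from CD4 cells expressing any of IFN-γ, TNF or IL-2. Positivity will require both a MIMOSA false discovery rate of at most 0.01, calculated from paired well counts, and a stimulated frequency at least three times the unstimulated one. Because evidence on CD154 is scant and differs among laboratories, we will first check both definitions against the IGRA subset.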